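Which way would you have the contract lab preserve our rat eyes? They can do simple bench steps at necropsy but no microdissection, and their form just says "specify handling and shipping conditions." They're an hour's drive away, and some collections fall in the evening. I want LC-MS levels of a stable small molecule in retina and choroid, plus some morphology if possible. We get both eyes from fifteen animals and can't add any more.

Have them fix one eye briefly for LC-MS and the other fully for morphology, giving you fifteen of each. Fresh or frozen eyes tend to leave RPE-choroid on the retina, inflating levels of melanin-binding drugs, while brief fixation helps the layers part. On the form, I'd write:

1. Remove both eyes promptly with a short optic nerve stump. Record dosing, death and preservation times.
2. Place the left eye in 2 mL of 10% neutral buffered formalin at room temperature. Courier immediately for dissection at 90 minutes.
3. Place the right eye in 10 mL of Davidson's fixative at room temperature for 18 to 24 hours, then transfer to 70% ethanol, including at weekends. Ship separately at ambient temperature and do not freeze.

Longer fixation makes the layers brittle and may leach more drug, so reschedule evening collections or dissect that night, on site if easier. Morphology eyes can wait for a batch shipment.

Practise on spare eyes first, and report the outer sample as RPE-choroid. Recovery depends on the drug and can fall to about half in albino eyes, so compare paired fixed and fresh posterior eyecups on site from your first three dosed rats. That costs their morphology and separate layers.

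If recovery is poor, attend necropsy and dissect fresh. If the timing is impossible, have all left eyes blotted, snap frozen without liquid, stored at minus 80 °C and shipped on dry ice, then report the combined posterior eyecup.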